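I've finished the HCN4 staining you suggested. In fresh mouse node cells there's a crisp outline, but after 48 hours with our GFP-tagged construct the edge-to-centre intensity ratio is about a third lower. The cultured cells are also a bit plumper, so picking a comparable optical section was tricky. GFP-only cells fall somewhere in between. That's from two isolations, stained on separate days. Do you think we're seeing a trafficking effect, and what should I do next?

Possibly, but I wouldn't call it trafficking yet. My best bet is culture and changed cell shape, since the GFP-only cells shift too and plumper cells alter both the section and the ratio. Staining day could add to that. The evidence for your construct is only its difference from GFP alone, which two isolations can't settle.

I'd do this next:

- Replot your existing ratios against cell width, separately for each isolation. If all groups follow one trend, shape is probably responsible.
- If your medium has BDM or no contraction inhibitor, try 20 µM (S)-nitro-blebbistatin instead, which tends to stop these cells rounding up. Results vary between labs, so first compare length and spindle fraction across whole fields in a split prep.
- Split three or four new isolations into untreated, GFP-only and construct dishes. Fix at 48 hours, and stain and image each set together with identical settings.
- Add a membrane marker, such as far-red WGA at about 5 µg/ml for ten minutes before permeabilising, to define the edge independently of HCN4.
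- Take z-stacks and measure membrane, interior and total HCN4 at the mid-nuclear plane, excluding the nucleus. Analyse blind, with isolation as the replicate.

A consistently lower membrane fraction than in GFP-only cells of similar width, with total HCN4 unchanged, would support redistribution. I'd then measure funny current density, since confocal can't separate surface channels from those just underneath. If the construct matches GFP alone, you have no evidence of a specific effect and can carry on with time-matched controls.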